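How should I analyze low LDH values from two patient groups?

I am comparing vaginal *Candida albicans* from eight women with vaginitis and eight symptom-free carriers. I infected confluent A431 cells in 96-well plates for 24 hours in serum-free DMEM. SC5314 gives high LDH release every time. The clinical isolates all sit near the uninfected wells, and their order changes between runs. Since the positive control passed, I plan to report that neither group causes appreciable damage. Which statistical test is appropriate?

What stands out is that only SC5314 works, and that you infected in serum-free DMEM. This strain makes hyphae unusually readily. Most vaginal isolates stall as yeasts or short germ tubes in that medium, so they have little chance to damage cells. No statistical test can recover the missing signal.

Rerun a few isolates from each group. Serum-starve the cells overnight in RPMI-1640, then use serum-free, phenol red-free RPMI for the medium change and the yeast dilutions. Infect at one yeast per 100 epithelial cells, leave for 24 hours at 37°C in 5% CO₂, and collect supernatant after a gentle spin. Express LDH as 100 × (isolate − uninfected)/(SC5314 − uninfected) within each plate. Expect many isolates to reach only 10–30%.

The evidence for assay failure in DMEM is thin, so keep some DMEM wells alongside, with their own controls, and inspect both sets for hyphae. Compare your groups once isolates reliably clear background. They may still overlap, because symptoms are a poor guide to damage in culture.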